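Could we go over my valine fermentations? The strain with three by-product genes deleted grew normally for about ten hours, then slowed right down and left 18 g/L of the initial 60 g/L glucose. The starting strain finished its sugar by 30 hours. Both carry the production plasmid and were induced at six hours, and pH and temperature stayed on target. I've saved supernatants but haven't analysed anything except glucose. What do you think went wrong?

My best bet is that the deletions created a nutritional requirement, and the cells ran out of that nutrient at about ten hours. Several common valine deletions do this: ilvA creates a need for isoleucine, panB for pantothenate, leuA for leucine and aceE for acetate. Carryover from a rich seed or a small supplement can support normal growth until then. Check your three genes, and supply more of whatever they call for.

If you removed fermentation routes such as lactate formation instead, a redox bottleneck becomes the favourite. As the culture gets dense and oxygen runs short, the mutant struggles to reoxidise NADH and glucose uptake slows. See whether DO bottomed out near ten hours, and if so, hold it at 30% next time. If this is a C. glutamicum Δldh strain in urea-free medium with ammonia pH control, also try 5 g/L filter-sterilised urea at the original aeration before blaming redox alone, watching for an early pH rise. It may restore growth under low oxygen, possibly by supplying nitrogen or CO2.

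The third possibility is that induction overloads the pathway. With the overflow routes gone, pyruvate or ketoisovalerate can accumulate, which would fit a slowdown four hours later. Weaker or later induction is the quick fix, and rebalancing the downstream enzymes is the longer one.

Run the saved supernatants from both strains for amino acids and organic acids, especially either side of ten hours, and check ammonium too. A required nutrient disappearing supports the first explanation, while succinate and alanine rising with low DO support the second. Keto acids accumulating despite good aeration suggest the third, although they can also follow a nutritional growth arrest. Calculate valine per gram of glucose consumed as well, because the mutant may be the better producer despite being slower.

The most direct test is to split a freshly slowed culture into well-shaken baffled flasks. Leave one alone, give one 2 g/L yeast extract, and give another the suspected nutrient, such as 0.3 g/L isoleucine, 1 mg/L pantothenate or 5 g/L acetate. Recovery only with a supplement means starvation, whereas recovery in all of them points to oxygen. Grow an uninduced culture alongside, and if only that one finishes its glucose, try a quarter of the inducer at twelve hours.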